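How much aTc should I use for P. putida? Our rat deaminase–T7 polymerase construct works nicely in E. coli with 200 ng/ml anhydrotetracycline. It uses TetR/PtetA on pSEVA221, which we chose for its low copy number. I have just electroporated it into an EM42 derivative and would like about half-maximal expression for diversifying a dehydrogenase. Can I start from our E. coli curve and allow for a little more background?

Probably no dose will give half-maximal expression. Expect that construct to be nearly fully on without aTc, despite its low copy number, and assume it is already mutating your target.

Swap GFP into the same cassette and backbone. Measure both species by cytometry, with and without full inducer, at zero, one and two hours. Subtract empty-vector medians, then divide induced by uninduced. Bright, overlapping peaks and a ratio around one mean you need another regulator or a retuned one. Titrate only if they separate.

Do check, because evidence is thin and results differ between labs, even for identically named cassettes.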